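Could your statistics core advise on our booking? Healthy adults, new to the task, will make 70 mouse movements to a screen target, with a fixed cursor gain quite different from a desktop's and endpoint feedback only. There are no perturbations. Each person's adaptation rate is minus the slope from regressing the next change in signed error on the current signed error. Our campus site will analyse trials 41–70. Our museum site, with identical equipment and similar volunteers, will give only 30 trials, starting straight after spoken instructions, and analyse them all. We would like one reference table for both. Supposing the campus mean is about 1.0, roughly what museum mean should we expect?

It helps to start with what this score measures. The change in error is the next error minus the current one, so your rate equals one minus the slope relating each error to the next. If successive errors are unrelated, the rate comes out at about 1.0. A campus mean of 1.0 therefore need not mean that people correct each error completely. It is what we get when practised people scatter around the target with little carryover.

Both sites analyse 30 trials, so the small bias from using a short series is similar. Equipment and volunteers are matched too. Museum distractions might add noise, but give no clear reason for a large shift. The assumption that deserves attention is that, without a perturbation, the first 30 trials resemble the last 30.

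For a newcomer, however, the unfamiliar gain is itself a perturbation. People will begin by overshooting or undershooting, and with only endpoint feedback they must learn across movements. Spoken instructions cannot calibrate the hand. This produces a run of large, shrinking errors with the same sign, and large values weigh heavily in a regression. The campus analysis discards that run, while the museum analysis includes it.

To judge the size, suppose the first error is five times the usual scatter and shrinks by 30% per trial. That learning curve alone would give a rate of 0.3, and it contributes somewhat more variance than the ordinary scatter, which alone gives 1.0. Together they give about 0.6. Learning almost entirely in one movement would erase the difference, but that is unlikely to be typical.

Expect a museum mean of roughly 0.6, plausibly between 0.4 and 0.8. I am fairly confident that it will fall below the campus mean, but less sure by how much, since that depends on the starting error and learning speed. Give each site its own reference table, because a shared one risks making ordinary museum volunteers look like poor adapters.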